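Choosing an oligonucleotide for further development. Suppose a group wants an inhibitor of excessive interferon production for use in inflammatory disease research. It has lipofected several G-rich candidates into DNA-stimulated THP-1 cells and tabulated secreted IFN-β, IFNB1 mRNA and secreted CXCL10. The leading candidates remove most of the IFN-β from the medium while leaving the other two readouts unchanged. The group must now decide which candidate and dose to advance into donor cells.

Ranking by interferon suppression relative to CXCL10 could select the most damaging candidate. CXCL10 can escape a translational shutdown that silences interferon and accompanies falling viability. The ranking must therefore rest on direct measurements of protein synthesis.

Begin by pairing each candidate with an equal mass of a control bearing thymines in place of terminal guanines, both given with the stimulus. Include untreated cells, viability measurements and several batches, because batches can behave differently.

The deciding experiment is polysome profiling. Some eight hours after transfection, treat with 100 µg/ml cycloheximide and fractionate cytosolic lysate through 10–50% sucrose, reading absorbance at 254 nm. Disappearing polysomes signify global shutdown. Divide the gradient into about four fractions, add identical amounts of foreign RNA, then extract and perform RT-qPCR. For each transcript, compute w = 2^(Ct_spike − Ct_target) in each fraction and express its share as w/Σw. A lighter IFNB1 distribution alongside a heavier CXCL10 distribution identifies escape.

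Laboratories without gradients can apply a ten-minute pulse of 1 µg/ml puromycin at about six hours and normalize the puromycin immunoblot to total protein stain. This detects only global changes.

Next, examine competing explanations. Assay lysates for trapped interferon alongside a brefeldin A control, and complex stimulus and candidate separately to test delivery. Add cycloheximide at staggered times, since similar losses of both cytokines argue against CXCL10 simply being made earlier.

Shortcuts can mislead. Phosphorylation of eIF2α and S6 may remain unchanged during shutdown, and CXCL10 untranslated-region plasmid reporters may not escape. Caspase inhibition can restore IFN-β through extra mRNA without repairing translation, so every rescue needs mRNA and puromycin measurements.

Advance only candidates and doses that preserve translation and viability, then investigate secretion, stability and assay interference. Repeat the measurements in donor cells, because direct translation evidence is limited to THP-1 cells and the mechanism is unknown. Do not assume suppression extends to TLR-driven interferon from plasmacytoid dendritic cells, which can be spared.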